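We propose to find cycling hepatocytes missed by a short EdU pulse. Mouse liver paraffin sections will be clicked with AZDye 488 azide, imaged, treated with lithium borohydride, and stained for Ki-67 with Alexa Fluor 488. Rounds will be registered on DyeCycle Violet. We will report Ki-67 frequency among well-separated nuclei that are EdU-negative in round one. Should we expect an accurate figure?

**Review.** Matching nuclei between rounds is the obvious concern, but the persistent DNA stain provides for it. The design also reads one colour twice, which invites error whenever an anchored label survives the intervening treatment. That will happen here: unlike similar dyes on antibodies, clicked AZDye 488 withstands repeated borohydride, so EdU-labelled nuclei will look Ki-67-positive regardless. A co-expression study would need another channel, or Ki-67 imaged and bleached before the click.

To bias a count, however, the leftover dye must lie in the objects counted. These nuclei are selected for having no EdU signal, and they overlap no labelled neighbours. They have nothing to carry over, so new green signal in them reports the antibody. I expect a figure as accurate as ordinary Ki-67 staining gives, and recommend running the proposal as written.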